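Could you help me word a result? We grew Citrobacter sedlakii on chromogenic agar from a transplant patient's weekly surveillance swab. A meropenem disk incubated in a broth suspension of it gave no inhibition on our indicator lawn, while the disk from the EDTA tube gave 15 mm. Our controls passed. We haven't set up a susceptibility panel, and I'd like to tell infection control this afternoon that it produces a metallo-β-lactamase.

Tell them "screen positive, carbapenemase and class unconfirmed," and continue precautions. In such dense suspensions, this species' chromosomal serine enzyme, SED-1, may destroy meropenem, while EDTA possibly suppresses the bacteria themselves. Evidence is limited, so test your isolate.

Request carbapenem MICs and carbapenemase PCR. Rerun the assay using imipenem with and without relebactam, including serine and metalloenzyme controls. If relebactam restores the zone, favor a serine enzyme.

Finish that comparison, or sequence, before lifting precautions. Even low MICs, negative PCR and ceftazidime-avibactam susceptibility together cannot exclude a metallo-β-lactamase.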